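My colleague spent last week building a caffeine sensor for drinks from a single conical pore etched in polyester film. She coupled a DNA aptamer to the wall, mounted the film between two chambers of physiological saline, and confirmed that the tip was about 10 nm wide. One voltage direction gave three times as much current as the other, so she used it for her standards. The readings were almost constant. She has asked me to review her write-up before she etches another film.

Current in such a pore is governed by the DNA layer at its tip, whether the wall is plastic or glass. When binding compacts that layer, its charge becomes denser and rectification grows, while ion movement through it is thought to slow. In the direction she chose, the first change raises the current and the second lowers it. In the other direction, both lower it. An expanding layer reverses each effect, again leaving her readings nearly constant.

My main recommendation is to keep this film and repeat the standards with complete sweeps. She should identify the low-current branch from the curve itself, since its sign depends on which chamber is grounded, and calibrate (|I| − |I0|)/|I0| at about 0.5 V on that branch, with I0 measured in caffeine-free saline. A decrease with stronger rectification indicates contraction. An increase with weaker rectification indicates expansion. A scrambled-sequence film should show neither.

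Support for this picture comes from pipettes, and cancellation may be less complete in polyester. Her revised report should show both polarities before judging the sensor.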